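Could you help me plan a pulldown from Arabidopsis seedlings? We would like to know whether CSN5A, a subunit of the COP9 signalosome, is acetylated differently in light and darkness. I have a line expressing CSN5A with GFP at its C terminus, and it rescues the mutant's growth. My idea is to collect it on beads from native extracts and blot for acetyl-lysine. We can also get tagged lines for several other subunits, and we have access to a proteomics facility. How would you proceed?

I would order those other lines and purify untagged CSN5A through a partner. A terminal tag can suppress the modification of the protein carrying it, so your fusion could look blank in both light and darkness even if the native protein responds. Rescue shows that the fusion supports growth, which it might do without being acetylated.

1. Choose a line with a tagged, stable signalosome subunit and only native CSN5A. If seedlings are scarce, spend them on this preparation.
2. Run a pilot to confirm that the bait brings down ample CSN5A and that the fusion migrates elsewhere on the gel. This route samples the CSN5A that is bound in the complex.
3. Extract both sets of seedlings identically, using washes that retain the other subunits.
4. Reserve part of each eluate for silver staining and blot the rest. Adjust the gel until the target visibly separates from its neighbors, since calculated masses can mislead.
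5. Have the facility identify the band and check for the closely related CSN5B. Any acetylated lysines they map may or may not be those your antibodies see.
6. Probe with two independent acetyl-lysine antibodies, because their site preferences differ. Read the untagged CSN5A band, and draw no conclusion from an empty bait band.
7. Calculate acetyl signal divided by CSN5A recovered for each sample, and compare light with darkness.

Before using your GFP line for follow-up work, check that it gives the same ratio as the untagged protein. Do likewise for any short epitope, as small size is no assurance.

This precaution comes from unquantified blots of a single yeast septin, and the mechanism is unknown, so CSN5A may be unaffected. The bait's tag could also have an influence. If no partner works, use an antibody against native CSN5A or compare tags at different positions.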